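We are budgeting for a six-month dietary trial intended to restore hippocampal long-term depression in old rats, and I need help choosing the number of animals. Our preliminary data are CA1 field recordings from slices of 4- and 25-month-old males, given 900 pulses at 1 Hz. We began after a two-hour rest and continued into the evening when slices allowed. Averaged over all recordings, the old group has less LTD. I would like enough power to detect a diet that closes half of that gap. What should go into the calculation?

The LTD that a slice can express grows for hours after dissection, and it grows more slowly in aged tissue. Your pooled gap may therefore largely reflect that lag, leaving little lost capacity for a diet to restore. Establish the gap before powering for half of it.

Recover each dissection-to-train interval from your records. Calculate LTD as 100 × (1 − slope 30–40 minutes after induction / baseline slope), plot it against that interval by age, and test the age-by-time interaction with slices nested in rats. Expect both curves to flatten around 5–7 hours, but verify this, as the timing has support from only one laboratory. Collect more late recordings if they are sparse.

Use half the plateau difference as your target effect, with the standard deviation of animal means from that window. Schedule trial trains there too, balanced across groups, allowing about two slices per rig daily.

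If the gap vanishes, rethink the endpoint. An early deficit could still matter in life, but treat 3–5 hours as a separate outcome with its own power calculation.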